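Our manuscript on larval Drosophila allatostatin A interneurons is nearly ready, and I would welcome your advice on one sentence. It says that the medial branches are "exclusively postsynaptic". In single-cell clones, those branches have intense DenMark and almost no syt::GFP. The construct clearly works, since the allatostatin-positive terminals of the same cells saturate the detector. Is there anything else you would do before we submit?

Replace that claim with "receive input, with synaptic output unresolved". Your saturated terminals may only show that syt::GFP follows allatostatin's dense-core vesicles, leaving clear-vesicle synapses elsewhere undetected. Repeat the clones with nsyb::GFP, DenMark and anti-allatostatin. If the medial branches have nsyb::GFP puncta without peptide, treat them as probably mixed, then use serial immunogold electron microscopy to seek clear-vesicle clusters or dense bars facing postsynaptic thickenings. If both reporters are absent, "input" is reasonable. Evidence for this bias comes from one cell class, so either outcome is possible.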